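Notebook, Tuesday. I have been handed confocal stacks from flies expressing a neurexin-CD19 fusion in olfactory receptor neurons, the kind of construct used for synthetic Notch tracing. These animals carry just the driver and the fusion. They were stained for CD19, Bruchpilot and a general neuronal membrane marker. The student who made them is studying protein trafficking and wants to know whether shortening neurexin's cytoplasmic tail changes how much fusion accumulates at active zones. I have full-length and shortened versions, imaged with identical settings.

There is no receptor or reporter in these flies, so no cell is being called a partner. The question is where a protein sits, and staining measures that.

I would be wary if these images were meant to certify a tracer. Neurexin ligands can be enriched at active zones yet label projection neurons in the wrong glomeruli, apparently by signaling at nonsynaptic contacts. Then I would start from synaptobrevin or syndecan fusions and judge each against known non-partners. Other groups report mixed outcomes, so I would have to check that myself. With nothing here for stray ligand to activate, it simply becomes part of the distribution I am measuring.

I will do the ordinary analysis. With genotypes hidden, I will make active-zone masks from Bruchpilot within the expressing glomeruli and shaft masks from the membrane channel along the expressing axons. After subtracting background, I will divide mean CD19 intensity at active zones by mean intensity on shafts. Then I will compare that ratio between constructs, using one value per fly, and report it as relative enrichment.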